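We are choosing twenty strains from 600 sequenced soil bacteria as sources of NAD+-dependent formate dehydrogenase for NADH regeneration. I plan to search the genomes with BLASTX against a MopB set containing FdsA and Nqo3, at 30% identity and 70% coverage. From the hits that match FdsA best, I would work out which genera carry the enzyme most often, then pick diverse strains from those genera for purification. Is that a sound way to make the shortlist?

Ranking genera by best-match labels is the usual approach, but it can credit them with enzymes they lack. Apparent Nqo3 subunits of complex I can match FdsA best even when Nqo3 is available, possibly because the two share a fold and iron-sulfur domains. The evidence is thin and the frequency unknown, but a wrong pick would waste a purification.

Before ranking, translate every FdsA hit from the genome and align it with characterized references, however convincing its score. Leave aside sequences with missing stretches between the N-terminal iron-sulfur cluster and the metal ligand. Keep those with cysteine or selenocysteine at the ligand position, allowing in-frame UGA as a candidate. The improvement from this screen is unmeasured, but scripting it costs little.

A few failures can simply be dropped. If there are many, inspect the genes flanking a few dozen. Revisit translation and alignment for hits next to formate dehydrogenase partners or selenocysteine machinery. Remove hits next to nuo genes, and try a wider range of Nqo3 references. Then recalculate prevalence by genus and choose your twenty from strains whose hits retain the ligand.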